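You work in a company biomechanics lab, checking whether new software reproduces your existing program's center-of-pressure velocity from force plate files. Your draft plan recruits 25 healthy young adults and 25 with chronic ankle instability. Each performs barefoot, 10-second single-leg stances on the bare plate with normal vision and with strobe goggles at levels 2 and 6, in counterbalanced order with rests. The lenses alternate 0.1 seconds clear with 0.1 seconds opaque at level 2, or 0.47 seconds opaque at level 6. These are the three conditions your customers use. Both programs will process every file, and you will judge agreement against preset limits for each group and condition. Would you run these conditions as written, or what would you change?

The claim under test is narrow: two programs given the same file should return the same velocity. Fatigue, learning and differences between ankle groups can all alter sway, but both programs receive the altered signal. A serious objection must therefore show that these conditions would conceal a computational disagreement or fail to supply usable files.

The assumption taken most on trust is that participants can perform the hardest condition. At level 6 the lenses are opaque for about 82% of each cycle, and someone with an unstable ankle might repeatedly touch down. If only the steadiest people finished, agreement could look excellent while the difficult recordings went untested. However, participants still get nearly two glimpses a second, on a firm surface, for only ten seconds. That is ordinarily manageable for young adults with ankle instability. Occasional failed attempts are likely, but there is little reason to expect an empty or badly selected group.

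The opposite concern is that the task is too easy to expose differences. Velocity is sensitive to filtering, differentiation and the handling of record ends, and those discrepancies can vary with the signal. Yet the design runs from healthy stance with full vision to impaired stance with little vision, and judges each combination separately. Even if the two strobe levels produced similar sway, both would remain valid tests of customer use. Adding foam or eye closure would address conditions outside that use.

Nor is the strobe rhythm a threat. Any sway it drives at 5 Hz or about 1.8 Hz is real input, and if the programs treat it differently, that is precisely what the comparison should reveal. Ten seconds may characterize a person's balance imperfectly, but that sampling variation is shared by both calculations.

I would run all three conditions as written, in both groups, and judge agreement against the preset limits. They match customer use, should be achievable and give both programs identical inputs. I am confident that no change is needed.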